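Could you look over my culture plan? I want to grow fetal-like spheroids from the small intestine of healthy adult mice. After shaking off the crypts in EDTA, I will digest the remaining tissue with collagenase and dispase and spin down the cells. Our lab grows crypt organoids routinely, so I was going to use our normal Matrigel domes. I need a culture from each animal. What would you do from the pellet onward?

Let the cells attach before you surround them with gel. Mixed directly into domes, this fraction gives nothing from roughly two-thirds of mice, whereas prior attachment should make most or all productive.

Set 150–200 µL Matrigel per well of a 24-well plate. Add the washed cells in 250 µL liquid EGF/Noggin/R-spondin medium and leave them for one hour at 37°C. Gently remove the liquid, cover with 100–150 µL Matrigel, let it set, and add the same medium with 10 µM Y-27632.

Published support is narrow, so split your first digests between both formats.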